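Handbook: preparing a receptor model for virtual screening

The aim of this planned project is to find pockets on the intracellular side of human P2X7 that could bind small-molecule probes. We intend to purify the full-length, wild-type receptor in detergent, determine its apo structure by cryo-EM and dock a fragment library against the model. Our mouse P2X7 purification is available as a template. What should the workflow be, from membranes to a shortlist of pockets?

Human P2X7 maps can lack clear cytoplasmic density even when everything else reconstructs well, unlike mouse or rat maps. This occurs in preparations low in cholesteryl hemisuccinate (CHS), though low CHS is only a suspected cause. Simply copying the mouse protocol overlooks this difference, and intracellular docking needs that density.

1. Homogenize membranes in Tris-buffered saline with 15% glycerol, then **extract with 40 mM dodecyl maltoside (DDM) plus about 17 mM CHS Tris salt**. This mixture, with roughly twice the mouse recipe's CHS, produces human maps with the domain present.
2. Return to the mouse buffers, because the extra CHS belongs only in extraction. Affinity buffer takes 1 mM DDM and 0.2 mM CHS, while size exclusion takes 0.5 mM DDM and no CHS.
3. Inspect the cap, C-cys anchor and ballast, since unmodelled residues can leave false cavities. If they are faint, check for cleavage on a gel and use focused 3D classification to recover complete particles.
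4. Refine the complete particles, build the model and shortlist pockets whose walls are supported by density.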